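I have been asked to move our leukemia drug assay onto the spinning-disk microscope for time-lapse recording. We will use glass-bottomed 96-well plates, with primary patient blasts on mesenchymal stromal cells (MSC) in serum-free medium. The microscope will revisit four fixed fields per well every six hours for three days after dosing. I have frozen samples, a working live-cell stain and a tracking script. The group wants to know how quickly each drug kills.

A hasty time course could report blasts as dead when they had merely been dragged out of view or buried in clumps. Primary leukemia cells added in fresh serum-free medium can detach the stroma, and changing microscopes does nothing to prevent that. I will deliver them in MSC-conditioned medium.

Three days before thawing, I will rinse separate, 70% confluent MSC dishes with PBS and switch them to screening medium. The day before thawing, I will seed washed MSC in 100 µL of fresh screening medium per well. On the day, I will centrifuge the dish medium, immediately suspend the blasts in the undiluted supernatant, and gently add 50 µL without removing anything. That gives one third conditioned medium. Dosing follows 24 hours later.

These volumes and this surface are untested, so I need to titrate cell numbers and compare both media on several samples. Conditioning may slightly lower early viability, which makes matched vehicle recordings essential. I will inspect whole coculture wells before dosing and at the end, and repeat runs with strong detachment.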